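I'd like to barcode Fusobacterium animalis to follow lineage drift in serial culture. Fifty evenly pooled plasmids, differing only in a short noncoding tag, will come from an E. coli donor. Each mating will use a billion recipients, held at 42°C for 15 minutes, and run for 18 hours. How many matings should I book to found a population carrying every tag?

Unequal plasmid burden would be most people's worry, but short noncoding tags should cost about the same. Look instead at how every founder must pass through a rare event, with an unproven treatment to help it along. Stresses that improve mating are specific to the organism, so a schedule that counts on one can leave too few founders.

Here, untreated cells yield 10^-8 to 10^-7 transconjugants each, and your heating is unlikely to improve that. One mating gives 10 to 100, whereas fifty tags need about 345 for 95% confidence. Tags that never arrived could later be scored as lost by drift.

Replace the heat with 12% ethanol for 15 minutes, on recipients only, and wash before mixing. This raises efficiency about fourfold, though the evidence covers one strain and the mechanism is unknown. Untreated, you would need 4 to 35 matings, and with the full gain and good survival, 1 to 9. Compare total colonies from treated and untreated halves of several cultures before booking, allow extra for siblings, and confirm all fifty tags before the first passage.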